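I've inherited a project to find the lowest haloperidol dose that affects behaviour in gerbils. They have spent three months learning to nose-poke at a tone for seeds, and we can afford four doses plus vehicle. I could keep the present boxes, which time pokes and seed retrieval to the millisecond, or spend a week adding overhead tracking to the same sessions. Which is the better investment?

A threshold belongs to the behaviour used to find it, and the present boxes sample only actions that are heavily practised and externally prompted. When dopamine receptors are lightly blocked, such actions may continue normally even as unprompted movement dwindles. Training probably confers the resistance, though that explanation hasn't been tested directly.

Here the tone prompts the poke, and seed delivery prompts an equally familiar run to the tray. Millisecond precision won't help if neither changes. What may change first is the wandering between trials, in which case I'd put the threshold too high and call the doses beneath it inert. I know this pattern from sulpiride in touchscreen mice. With another species, drug and response, I can only suspect it, and the order could differ.

I'll spend the week on tracking, because unchanged pokes and latencies can't tell me that a dose does nothing. I'll calculate distance per minute near the port and in the rest of the box, hold the injection delay constant, and interleave vehicle sessions with the doses. Then I'll draw separate dose-response curves for spontaneous travel and trained responding. If the suspicion is right, travel should decline at a lower dose. Any dose that reliably reduces it will count as active, even with flawless task performance.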